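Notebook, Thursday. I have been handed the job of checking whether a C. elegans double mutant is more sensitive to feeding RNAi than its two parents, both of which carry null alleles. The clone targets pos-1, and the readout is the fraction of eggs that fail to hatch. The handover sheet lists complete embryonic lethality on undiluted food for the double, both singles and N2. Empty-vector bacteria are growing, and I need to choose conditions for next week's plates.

Everything is at the ceiling, so I need a lower dose, and my first thought is a wide dilution series. Is there any reason to avoid one?

It can fail with a weak clone that barely affects wild type. A hypersensitive mutant may then be only just over the phenotypic threshold, and the whole response can disappear between full and half strength. But this clone kills all the N2 embryos too. It is potent without any help from a sensitizing mutation, so I have no reason to think the mutants are barely over the line. They may need a great deal of dilution, and I will use the ordinary wide series.

1. I will match the densities of the pos-1 and vector cultures, then mix them at 100%, 50%, 25%, 10%, 3% and 1%, measured as RNAi volume over total volume.

2. I will titrate both singles, because the sheet cannot tell me which is more sensitive. N2 and the double can go on too if I have enough plates.

3. I will choose the strongest mixture that leaves the more sensitive single at roughly 5–20% lethality, since I only need to detect a rise. If the response falls between two doses, I will fill in that interval. If it is still high at 1%, I will keep diluting.

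4. I will compare the double with both singles on one batch of plates at 20°C, using mothers of the same age. Each genotype gets vector-only plates so that I can see how many eggs fail without RNAi. If all strains come out near zero or near 100%, I will adjust the dose and repeat.

5. I will check any enhancement with an inherently weak clone such as myo-2. Both alleles are null, so a double that consistently exceeds both singles would support separate pathways.

Tomorrow I will label plates for the six mixtures and the vector controls.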